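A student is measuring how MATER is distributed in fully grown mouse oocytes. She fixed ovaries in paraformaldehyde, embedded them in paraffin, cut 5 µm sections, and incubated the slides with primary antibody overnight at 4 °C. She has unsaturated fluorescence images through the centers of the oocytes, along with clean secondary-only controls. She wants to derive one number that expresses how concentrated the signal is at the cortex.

Each pixel records background plus fluorescence from bound antibody. Write its intensity as I = B + kAC, where B is background, k is detection efficiency, A is epitope accessibility, and C is local antigen concentration.

Average over a cortical band and over the interior, excluding the nucleus. Subtracting background and dividing cancels k:

R = (I_cortex − B) / (I_interior − B).

If accessibility is similar in both regions, R estimates C_cortex / C_interior.

That interpretation can fail in paraformaldehyde-fixed whole oocytes, where overnight staining or waiting can give lattice proteins a false ring, possibly because incompletely fixed protein moves. Such samples call for prompt, one-hour staining at room temperature.

Her oocytes, however, were embedded and sectioned, so antibody meets cortex and interior directly on the same cut face. She should keep her overnight incubation and calculate R as usual. Values near one indicate even signal, and values consistently above one indicate cortical enrichment.

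The whole-mount effect varies among labs. If you later use intact cells, check for it by comparing immediate and delayed staining.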